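An immunologist would naturally assume that antibodies defeated by plugging a hole in HIV's sugar shield were aimed at that hole. Yet one such plug also defeats antibodies directed next door, making the hole seem a more dominant target than it is.

A microbiologist might similarly trust Zymomonas cells without ATP synthase's catalytic head to reveal how much ATP that enzyme supplies. For reasons unknown, their other supplies falter too. In each case, two losses are booked as one.

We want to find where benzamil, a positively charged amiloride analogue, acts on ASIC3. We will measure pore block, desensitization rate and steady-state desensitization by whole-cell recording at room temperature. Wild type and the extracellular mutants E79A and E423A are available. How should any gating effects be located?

These mutants, like the plug and the deletion, change more than intended: both desensitize abnormally without drug. An effect lost through disturbed gating could be booked as lost binding, exaggerating the extracellular domain's role.

With amiloride, both abolish the steady-state shift, yet that shift probably involves the pore. It almost disappears at positive voltage, where block weakens, while slowed desensitization persists. Whether benzamil behaves likewise needs checking.

Record each wild-type effect separately at −70 and +50 mV, with concurrent drug-free controls and matched calcium and pipette solutions. Weakening at positive voltage would suggest a site inside the membrane field, and constancy a site outside. Only then cross-check with mutants, favouring those with normal baselines, such as the pore mutant G445C coexpressed with wild type.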